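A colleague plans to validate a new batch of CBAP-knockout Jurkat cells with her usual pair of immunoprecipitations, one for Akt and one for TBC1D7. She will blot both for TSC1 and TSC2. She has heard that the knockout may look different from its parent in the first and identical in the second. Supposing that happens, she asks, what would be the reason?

That pattern is real in Jurkat cells: without CBAP, Akt brings down more TSC1, while subunit baits register no shift. Only a minor share of TSC is recovered with Akt. The likely explanation is that the unchanged majority drowns out this share in a TBC1D7 pulldown, although that remains unproven.

Her plan is sound provided she uses an antibody to total Akt, includes IgG, and blots for Akt too. She should judge the batch by a higher TSC1/TSC2 ratio at steady TSC2/Akt in the Akt eluate, and accept that result even if the TBC1D7 lanes match.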